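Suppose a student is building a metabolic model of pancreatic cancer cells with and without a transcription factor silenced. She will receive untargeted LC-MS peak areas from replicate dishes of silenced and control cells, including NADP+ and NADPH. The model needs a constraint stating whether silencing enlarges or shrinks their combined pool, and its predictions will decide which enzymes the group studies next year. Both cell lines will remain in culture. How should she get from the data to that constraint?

**1. Can she take the constraint from the peak areas if the replicates agree?**

No. Untargeted metabolomics can reverse the direction of an NADP pool change despite replicates and matched controls, and her model would inherit the error. The evidence is a single case in cultured lung cancer cells, so the frequency is unknown and she must check her pancreatic cells herself. The cause is also unknown. Loss during extraction and unequal effects of harvesting are possibilities, and differences in comparator or normalization are not excluded. Related metabolites deserve a look, since nicotinamide riboside falling while NADP rises is a warning, but she should remeasure whatever they show.

**2. How does she obtain a direction she can use?**

She grows both groups afresh, because reinjecting old extracts cannot undo anything that happened during preparation. Five replicates each is workable. She then combines rapid quenching, cold extraction and calibration.

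One way is to wash twice with PBS, without trypsinizing, and quench on dry ice with acidified 2:2:1 acetonitrile:methanol:water containing 15N5-ADP as internal standard. Because acid degrades NADPH, she promptly brings the pH to 8 with 3 volumes of 2 M ammonium bicarbonate per 22 of extract. She freeze-thaws and sonicates three times, then centrifuges, keeping extracts on ice. Finally, she quantifies NADP+ and NADPH separately by targeted LC-MS against calibration curves, adds them, and compares both assays per cell.

**3. Which direction goes into the model?**

If the assays agree, she uses their shared direction. If they conflict, she traces [1,2-13C]glucose for independent evidence on NADPH production through the pentose phosphate pathway, which does not measure pool size. Spiking both groups with each form at extraction tests recovery, though it cannot reveal changes during harvest. She then uses the targeted direction and reports the discrepancy. If unequal recovery could explain the targeted result, she claims neither direction and leaves that constraint out.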